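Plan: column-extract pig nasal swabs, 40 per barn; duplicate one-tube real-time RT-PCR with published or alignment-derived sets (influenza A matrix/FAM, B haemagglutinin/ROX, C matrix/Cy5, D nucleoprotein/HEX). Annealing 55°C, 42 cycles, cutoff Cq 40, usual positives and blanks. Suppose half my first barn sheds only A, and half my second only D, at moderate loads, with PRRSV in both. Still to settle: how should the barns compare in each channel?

Your comparison depends on each probe reporting only its own virus, so I would first consider cross-reaction, particularly with fairly permissive annealing at 55°C. A false signal needs two primers and a probe, roughly 60–70 bases altogether, to bind in the right arrangement. The influenza types are far too divergent for that to be likely, even between C and D, and PRRSV is unrelated. A moderate load of roughly 10,000–100,000 copies per reaction should cross threshold around Cq 22–28. Occasional mispriming could make some product in the remaining cycles, but without a probe site it would stay dark.

Reagent competition matters little. Each primer is present at roughly a trillion copies or more, and depletion becomes important only after the true target has crossed threshold. With one influenza type per barn, there is no weaker second target to suppress, and PRRSV is not amplified.

FAM can also bleed into HEX, making A resemble a weak D. On a calibrated instrument, the residue should be around a percent or less of the true signal, below a sensible threshold. An A-only positive control would expose it as a faint HEX curve tracking FAM.

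Expect about 20 of 40 swabs from the first barn to be FAM-positive, with HEX negative throughout, and about 20 of 40 from the second to be HEX-positive, with FAM negative throughout. ROX and Cy5 should stay negative in both, provided your mix and software do not use ROX as a passive reference. Duplicates should agree, and PRRSV should appear in no channel.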